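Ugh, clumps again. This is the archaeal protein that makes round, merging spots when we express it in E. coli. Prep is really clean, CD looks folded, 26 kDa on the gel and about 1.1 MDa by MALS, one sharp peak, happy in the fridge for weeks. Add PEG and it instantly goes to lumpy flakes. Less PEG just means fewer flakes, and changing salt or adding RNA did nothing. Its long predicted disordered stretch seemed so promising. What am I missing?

The MALS is probably your clue. At 1.1 MDa you have about 40 subunits in a defined particle, perhaps a cage or ring. Assembly can tie up disordered stretches, and PEG then just clumps the intact particles. Cells may keep some subunits free, so try disassembling it first.

Titrate urea by light scattering and CD, and take the lowest concentration that dissociates it with the core still folded, since urea also weakens condensation. Some helicity may go with disassembly. Premix with urea before adding PEG and salt, and keep it in the final sample. If you need 3 M, for example, mix about 60 µM protein in 4 M urea 1:1 with 2 M urea, 200 mM NaCl and 20% PEG 8000, both buffered. Image at fifteen minutes alongside no-urea and no-PEG controls, looking for fusion.

This won't work if the core unfolds first or condensation needs the assembly. Droplets from an assembly-defective mutant without urea would rule out denaturation. Negative-stain EM should show the architecture, and limited proteolysis whether the stretch is buried. Also try the stretch alone, and delete it in E. coli to see whether the spots need it.

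Otherwise, you may have purified away a partner. Add a few µM of labelled protein to concentrated, cleared E. coli lysate without PEG, alongside lysate alone. If you get droplets, compare nuclease-treated, boiled and desalted lysate, then try a pull-down. DNA, polyphosphate and 1 to 10 mM magnesium are cheap to test directly.

It may also need higher concentration or a different temperature, particularly if it's from a thermophile. Concentrate a little and watch it from cold through 37 °C and upwards, checking that any clouding reverses.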